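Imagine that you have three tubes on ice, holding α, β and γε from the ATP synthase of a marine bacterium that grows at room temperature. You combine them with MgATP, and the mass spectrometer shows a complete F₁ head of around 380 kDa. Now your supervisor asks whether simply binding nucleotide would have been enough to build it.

Most of you would swap in AMP-PNP and blame any failure on blocked hydrolysis, but that assumes all analogues are equivalent. AMP-PNP can leave you with only two αβ pairs, nearly a third underweight, where ADP and ATPγS give all three. That final addition is apparently the delicate one. So run all four nucleotides and a blank side by side, at identical settings, and ask of each whether it reaches the full mass seen with ATP. If ADP does, binding suffices. Laboratories disagree about this pattern, so test it yourselves.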